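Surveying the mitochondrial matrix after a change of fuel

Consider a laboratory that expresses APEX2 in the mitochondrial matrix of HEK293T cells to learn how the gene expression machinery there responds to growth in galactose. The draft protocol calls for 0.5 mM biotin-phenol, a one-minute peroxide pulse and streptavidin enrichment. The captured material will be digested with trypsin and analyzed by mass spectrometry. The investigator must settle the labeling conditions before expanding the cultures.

The choice of probe depends on which molecule will be measured. When RNA itself is captured, particularly from scarce cells, 0.5 mM probe restricts recovery. Such experiments benefit from 5 mM biotin-aniline, which improves yield while preserving spatial specificity. Biotin-phenol at that concentration recovers much more off-target RNA.

In this example, trypsin digestion and mass spectrometry show that the analytes are proteins. Many of them bind RNA, but their detection depends on labeling of the protein, chiefly at exposed tyrosines. The customary conditions were developed for exactly this purpose, and the draft should stand.

Cells are incubated with 0.5 mM biotin-phenol for 30 minutes at 37°C and exposed to 1 mM hydrogen peroxide for one minute. They are washed three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox, then lysed in the presence of quenchers. A streptavidin blot is an appropriate check before enrichment and digestion. Both growth conditions should have biological replicates and no-peroxide controls, and enzyme expression should be comparable between them.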